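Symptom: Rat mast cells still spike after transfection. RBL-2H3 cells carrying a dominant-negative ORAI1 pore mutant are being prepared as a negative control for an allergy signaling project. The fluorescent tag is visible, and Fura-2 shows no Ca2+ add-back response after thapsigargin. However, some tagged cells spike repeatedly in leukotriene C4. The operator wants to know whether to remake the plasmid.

Likely cause: The construct may be working but leaving a little entry. Influx too small to register with Fura-2 can apparently reload stores between spikes. A flat add-back therefore cannot certify a negative control, and continued spiking shows neither plasmid failure nor independence from ORAI.

This explanation is inferred from carbachol-stimulated HEK293 cells and needs checking in mast cells. ORAI1-E106Q can spare oscillations in HEK293 yet largely abolishes them in HSG salivary cells. ORAI1 knockdown makes leukotriene responses run down in RBL-2H3, but a pore mutant need not do the same.

Action: Keep the plasmid for now. The first two steps decide the diagnosis.

1. Image control, mutant and zero-entry cells in one session in 2 mM Ca2+. Use 5 µM Gd3+ or deletion of all three ORAI isoforms for zero entry. Adjust leukotriene C4 until most controls oscillate, and compare mutant cells of similar brightness.
2. Expose spiking mutant cells to 5 µM Gd3+. If they fall to the zero-entry pattern, the mutant was probably leaving some influx. A triple knockout should be unaffected by this addition.
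3. Follow the agonist recording with thapsigargin to pair each cell's spiking with its maximal entry.
4. Sort cells into oscillating (repeated spikes that return to baseline), plateau (at least 25% of the first peak for five minutes) and nonresponding (one spike at most). Give fractions for each coverslip and frequency among oscillators. Counting oscillators alone can hide inhibition, because plateau cells may become oscillators.
5. Where responses fade, repeat in 1 mM Gd3+ to block both entry and extrusion. Recovery of oscillations indicates that store release and reuptake still work.

Acceptance: Describe the mutant as a complete block only if it matches the zero-entry reference during leukotriene stimulation. Assay downstream outputs separately, because spikes do not guarantee NFAT translocation.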